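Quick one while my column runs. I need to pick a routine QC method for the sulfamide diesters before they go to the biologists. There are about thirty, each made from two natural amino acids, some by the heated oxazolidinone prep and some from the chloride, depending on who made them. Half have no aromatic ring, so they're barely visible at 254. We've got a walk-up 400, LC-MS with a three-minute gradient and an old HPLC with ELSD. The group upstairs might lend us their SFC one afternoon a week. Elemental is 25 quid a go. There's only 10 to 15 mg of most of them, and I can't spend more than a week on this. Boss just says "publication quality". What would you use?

I'd run proton NMR and LC-MS on everything, with an internal standard in the NMR for purity. The main hidden risk is epimerisation in the heated batches, where it could be far more than a trace. With two stereocentres that gives a diastereomer of identical mass, which NMR can usually see and a three-minute gradient may miss.

- Weigh about 5 mg accurately with a standard such as dimethyl sulfone, use a 30 second relaxation delay, and aim for at least 95% purity. Use a separate aliquot for the biologists, and record carbon spectra before adding standard.
- Look for doubled NH and ester signals and paired α, β and carbonyl carbons, starting with the heated batches but checking the chloride ones too. Make one or two authentic L,D diastereomers and spike them in to prove you'd see them.
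- Use LC-MS for identity, and submit new compounds for HRMS now.

Save the SFC afternoon for ambiguous samples and any glycine compounds with only one stereocentre, where racemisation is invisible by NMR. You'll need racemic references and MS or low-wavelength detection.

If your target journal wants HPLC traces, use the ELSD with a 15 to 20 minute gradient, remembering that its nonlinear response flatters purity. Skip elemental, which costs £750, eats material and can't detect epimers.

Allow two days for spectra, two for references and problem samples, and one for repurification. A silica plug is unlikely to remove an epimer, so hold back any mixtures for remaking by the chloride route, which avoids heating with base.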